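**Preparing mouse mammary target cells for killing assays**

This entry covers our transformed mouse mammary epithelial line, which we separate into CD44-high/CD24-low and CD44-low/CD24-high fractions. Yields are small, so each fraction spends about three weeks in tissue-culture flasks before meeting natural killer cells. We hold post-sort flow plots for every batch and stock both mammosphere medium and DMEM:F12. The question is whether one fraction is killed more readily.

The three weeks spent attached to plastic make the choice of medium critical. In transformed human mammary cells, attachment in serum-free mammosphere medium lets the stem-like fraction produce epithelial CD44-low/CD24-high cells within two weeks, while the non-stem fraction dies. The enrichment this medium gives in suspension comes largely from selective survival.

1. **Pilot both fractions in each candidate medium for 14 days.** Compare viability, markers and morphology, because the guidance comes from one human model and other laboratories report mixed outcomes.
2. **Sort to better than 99.5% purity.** Contaminating cells could otherwise grow out and resemble a change of state.
3. **Expand both attached in complete medium with serum, provided the pilot supports it.** Use DMEM:F12 (1:1), 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. This step matters most, since the formulation can maintain both phenotypes for about a month, although serum itself is not proven to be responsible. Penicillin/streptomycin may be included, but 1 µg/mL puromycin suits only resistant lines.
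4. **Base seeding and splitting on each fraction's growth.** No optimum is established, and the two may grow at different rates.
5. **Repeat CD44/CD24 staining weekly and on the day of the killing assay.** Set gates with parental cells. The original plots cannot tell you what the targets have become.
6. **Watch the stem-like culture for drift.** By the human criteria, it should stay mesenchymal, vimentin-positive and cytokeratin-14-negative. If epithelial islands appear or CD24 rises, check the medium first, because re-sorting will not remove the cause.
7. **Test function on a separate aliquot.** Seed 5,000 cells per well in mammosphere medium in ultralow-attachment 96-well plates, then dissociate and reseed after seven days. Markers alone do not establish stemness. Stem-like cells should form spheres again, while non-stem cells should make only tiny clumps.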